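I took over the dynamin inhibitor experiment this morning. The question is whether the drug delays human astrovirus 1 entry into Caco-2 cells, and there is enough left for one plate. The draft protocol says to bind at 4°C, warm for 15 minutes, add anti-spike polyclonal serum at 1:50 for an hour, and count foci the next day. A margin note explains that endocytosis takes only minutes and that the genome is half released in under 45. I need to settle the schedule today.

Run as drafted, this plate could make a working inhibitor look useless. At 15 minutes the vehicle wells may be almost empty, leaving me no room to see a reduction.

The margin note has the physical order right, but what I count is virus that escapes the serum, and that can take much longer than genome release. For this virus I should expect half-escape at around two hours with polyclonal serum, or around one with a monoclonal. Even 45 minutes is probably too early. Perhaps concentrated antibody interferes with entry that has already begun, although that is untested. Nor is escape always slow, since metapneumovirus can be more than halfway there in ten minutes. I need a curve from my own materials, and making it costs no drug.

First I will fix the serum lot, the 1:50 dilution, the one-hour exposure and its temperature. Changing any of them means making a new curve.

Next I will add serum to wells that have not been warmed. They should be nearly blank. If they are not, either the serum is too weak or the plate warmed during binding.

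Then I will warm vehicle wells for 0, 30, 60, 120, 180 and 240 minutes, with serum-free partners. Dividing each serum count by its partner gives the escaped fraction, and I will interpolate to 0.5. If 30 minutes is already above that, I will repeat with earlier points. If counts are still rising at 240, I will go longer.

The drug plate gets that interval and an identical serum step. Drug and vehicle each get their own serum-free denominator, and a lower fraction with drug suggests slower entry. If calibration proves impossible, I will use two hours and record it as a thinly supported estimate.

Once more drug arrives, I will check any delay by neutral red photoinactivation, comparing fold changes without subtracting one assay's half-time from the other's.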